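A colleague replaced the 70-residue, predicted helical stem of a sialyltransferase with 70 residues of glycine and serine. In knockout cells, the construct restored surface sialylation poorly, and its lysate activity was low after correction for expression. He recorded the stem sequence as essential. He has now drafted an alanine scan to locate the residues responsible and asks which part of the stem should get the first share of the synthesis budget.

Hold the scan, because there may be no essential residues to find. A 70-residue helix spans about 105 Å, whereas his linker can extend to about 245 Å. Linkers can fail by being too long as well as too short, so he has not yet separated sequence from geometry.

Spend the first money on a minimal linker and one of about 38 residues, within 50–60% of the native count. The intermediate is the leading candidate. Test both beside wild type and the existing construct. Measure surface sialylation and lysate activity per unit of enzyme, counting cleaved forms likely to retain the catalytic domain. Check for retention in the endoplasmic reticulum, which would suggest a folding or trafficking problem.

Let the best replacement decide the budget. If any rescues fully, the sequence is unnecessary for activity under these conditions, and the scan loses its rationale. Support for the half-length starting point is thin, so if none rescues, try lengths around the best one, single-helix deletions and a soluble stemless enzyme before scanning.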